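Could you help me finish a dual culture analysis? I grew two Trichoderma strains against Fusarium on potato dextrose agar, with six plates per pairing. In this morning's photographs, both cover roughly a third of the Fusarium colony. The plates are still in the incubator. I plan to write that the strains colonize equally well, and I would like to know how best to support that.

Equal coverage can hide unequal colonization, because Trichoderma may grow more densely or invade underneath, along the agar. Harvest everything within each Fusarium outline, including the overgrowth and bottom layer. Weigh, freeze and homogenize each harvest, then extract DNA from a weighed portion.

Run absolute qPCR against known standards, using Trichoderma-specific primers whose target has equal copy number in both strains. Copies per colony equal copies per reaction × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Compare log10 totals, with plates as replicates, before writing your conclusion.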